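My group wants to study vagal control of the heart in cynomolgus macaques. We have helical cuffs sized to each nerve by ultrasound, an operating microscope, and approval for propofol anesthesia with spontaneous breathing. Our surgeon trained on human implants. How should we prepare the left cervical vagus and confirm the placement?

Compression is the usual fear, but your cuffs are already sized to the nerves.

The harder matter is that you will choose what to stimulate by its outward appearance. One visible cord can hold two pathways, and if their actions oppose, exciting both can hide or invert the effect you want.

In rhesus macaques, unlike people, the sympathetic trunk usually adjoins the vagus and may merge with it. Cuffing both can accelerate the heart. I would suspect the same in your closely related species, where it could make vagal slowing seem absent.

To find out, expose about 3 cm and follow the trunk all the way under the microscope. Dissect it clear if distinct. If it is fused, gently open the shared epineurium and separate the nerves without cutting fascicles, then seat every coil on the vagus alone.

Test with 30-second trains at 30 Hz, rising from 0.2 mA. Rhesus breathing slows by over 20% while heart rate barely moves, but you must establish your own species' response. Treat tachycardia as possible sympathetic capture, and inspect, reseat and retest before closing.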